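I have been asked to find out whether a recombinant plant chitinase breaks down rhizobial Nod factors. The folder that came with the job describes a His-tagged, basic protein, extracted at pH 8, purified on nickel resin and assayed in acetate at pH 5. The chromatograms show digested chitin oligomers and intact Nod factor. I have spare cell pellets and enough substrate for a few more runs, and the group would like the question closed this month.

Repeating that protocol would settle little. A chitinase can digest oligomers under conditions that hide its Nod factor activity, so the chitin control cannot vouch for this negative. The assay may be too acidic, or the protein may suffer near its isoelectric point. Since the decisive factor is unknown, I will change extraction, handling and assay together.

I will lyse a pellet cold in phosphate buffer at pH 7.5 and elute with 600 mM imidazole at that pH. Straight away I will add an equal volume of glycerol and bring the mixture to pH 7.0 with 500 mM sodium acetate, pH 4.0. Do I need dialysis? No, strong dilution into the reaction deals with the imidazole and lets me use the enzyme fresh.

I will incubate 0.25 µg/mL enzyme with 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, for 12 hours at 37 °C, beside an empty-vector preparation, then look for acylated fragments by HPLC and mass spectrometry. These conditions rest on one enzyme, so if nothing appears I will compare pH 5, 6 and 7.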